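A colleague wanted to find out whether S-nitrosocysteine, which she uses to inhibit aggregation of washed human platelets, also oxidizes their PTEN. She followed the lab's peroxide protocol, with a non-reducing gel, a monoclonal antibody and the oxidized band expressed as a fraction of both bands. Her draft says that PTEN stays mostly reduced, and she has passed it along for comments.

PTEN oxidized by S-nitrosocysteine can show up as missing signal, because an antibody may bind it poorly. Her fraction counts only visible protein and could therefore understate oxidation.

She should scale the reduced band to total-protein staining and calculate its percent loss, 100 × (1 − treated/untreated). She should also compare aliquots of each lysate given vehicle, DTT or ascorbate of proven activity. A band that returns with DTT but not ascorbate favors a disulfide. The effect rests on one monoclonal in rat muscle cells, so these aliquots will test whether it extends to platelets.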